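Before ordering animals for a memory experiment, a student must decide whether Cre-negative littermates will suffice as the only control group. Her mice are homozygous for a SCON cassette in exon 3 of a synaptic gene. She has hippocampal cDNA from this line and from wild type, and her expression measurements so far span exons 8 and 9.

**Could her measurements establish that the controls are normal?**

No. The cassette's donor can splice to exon 4, dropping exon 3's remainder from some transcripts before Cre and, at affected loci, essentially all afterwards. Exons 8–9 still amplify.

**What should decide the order?**

She should quantify the remainder's junction with exon 4. A larger deficit there, relative to wild type, suggests impaired littermates and calls for wild-type controls too.

**Can she predict the outcome?**

No. Alleles vary and skipping's prevalence is unknown, so she must test hers, and should choose sites where skipping causes a frameshift.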